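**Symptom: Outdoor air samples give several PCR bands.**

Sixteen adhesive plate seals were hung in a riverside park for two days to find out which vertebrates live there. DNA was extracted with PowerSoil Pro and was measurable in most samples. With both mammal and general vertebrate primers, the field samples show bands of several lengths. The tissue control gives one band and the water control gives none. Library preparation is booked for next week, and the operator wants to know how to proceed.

The usual first move is an inhibitor cleanup, followed by a different lysis time, a new kit or extraction without swabbing. None is likely to work, because this banding goes with the seals themselves. Put the libraries on hold. What species such extracts would yield is unknown.

**Remedy:** Resample with dry sterile cotton gauze, and change to DNeasy Blood & Tissue as well. Keeping PowerSoil Pro could forfeit half the taxa or more. Paraffin gauze avoids the extra bands but also recovers only around half.

Hang upwards of twelve 7.5 cm squares from branches on decontaminated steel rings for two days, and store them at −20°C. Digest each intact for one hour without beads. Elute in 50 µL twice, with a five-minute incubation before the first spin. Retain both primer pairs, blocking human DNA in the mammal reaction, and begin with 40 cycles in triplicate.

**Verification:** Experience with these materials is limited, so confirm clean, correctly sized bands before pooling replicates. After sequencing, assess wild taxa per collector and add collectors if the total keeps growing.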